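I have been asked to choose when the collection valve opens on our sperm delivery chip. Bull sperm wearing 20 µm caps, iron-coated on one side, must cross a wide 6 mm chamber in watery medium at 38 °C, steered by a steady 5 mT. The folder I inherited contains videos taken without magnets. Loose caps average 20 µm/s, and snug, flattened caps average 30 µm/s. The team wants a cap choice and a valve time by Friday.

Most people would divide distance by the recorded speed, giving 300 seconds for loose caps and 200 for snug ones. That would probably make my valve late. The flagellum responds to how the head is held, and a static steering field can make capped sperm about 1.6 times faster.

My starting speeds are therefore 32 and 48 µm/s, giving roughly 190 and 125 seconds on straight paths. I favor the snug cap. Locking the head in its cavity tends to raise beat frequency, while the field adds distance per beat. I would expect little more from going to 10 mT.

A simulation with a prescribed beat won't settle this, because suppressing yaw in such a model adds only a few percent. The rest probably comes from an altered waveform, though that has not been measured directly. The evidence for 1.6 is thin too, so I need my own calibration.

1. I will film both designs at zero and 5 mT, taking three seconds at about 500 frames per second.
2. I will smooth positions over 0.1 seconds to get average path speed, v, and also measure progress toward the outlet, since helical paths waste distance.
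3. I will get beat frequency, f, from flagellar curvature. If the tail is too faint, I can subtract a moving average from the cap's angle and find the spectral peak, which also gives yaw amplitude.
4. I will compare f and v/f separately, expecting the field to raise only v/f.
5. I will toggle the field on a single swimmer to confirm that the gain reverses, and watch empty caps for drift to exclude pulling.

The final arrival time will be 6,000 µm divided by the field-on rate of progress toward the outlet, and the valve should open shortly beforehand. If we thicken the medium or narrow the chamber, I must measure again.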